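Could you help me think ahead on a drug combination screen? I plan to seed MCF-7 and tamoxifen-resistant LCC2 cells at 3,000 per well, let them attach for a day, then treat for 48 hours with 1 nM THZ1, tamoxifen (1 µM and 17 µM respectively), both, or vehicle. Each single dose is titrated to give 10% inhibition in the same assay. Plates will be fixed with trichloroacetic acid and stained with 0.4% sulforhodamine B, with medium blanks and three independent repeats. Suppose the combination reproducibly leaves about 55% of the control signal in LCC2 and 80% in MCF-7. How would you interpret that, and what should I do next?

Two independently acting drugs that each leave 90% of the control signal should together leave 0.9 × 0.9, or 81%. MCF-7, at 80%, matches this expectation, whereas LCC2, at 55%, falls 26 percentage points below it. Each drug alone would have to inhibit by about 26% to explain that result, far beyond plausible drift from a 10% titration.

Exposure time could influence the size of the effect, since a 48-hour assay may miss slower responses. However, the single agents and the combination share the same window and assay, so the comparison is valid. A different result at another time would add kinetic information without overturning this one.

Curve steepness matters more for the word synergy. If both drugs had Hill slopes near 3, simply adding two equivalent doses could turn 10% inhibition into about 45%. Tamoxifen can be that steep at high concentrations, but with a more ordinary THZ1 slope near 1, its slope would need to exceed roughly 10. Dose addition may therefore explain part of the excess but probably not all, and the existing titrations allow a check.

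The different tamoxifen doses also limit the mechanistic reading. At 17 µM, tamoxifen has substantial actions outside the oestrogen receptor, so the contrast between lines need not reflect reversal of endocrine resistance.

The result supports a greater-than-independent reduction in cell mass in LCC2 and an approximately independent effect in MCF-7, at these doses over 48 hours. The next step is a dose matrix in both lines, including 1 µM and 17 µM tamoxifen where measurable, scored by both Bliss and Loewe models. A time-zero plate and a cell death marker would separate arrest from killing, while CDK7 depletion and low-dose 4-hydroxytamoxifen would test whether the interaction involves the intended targets.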